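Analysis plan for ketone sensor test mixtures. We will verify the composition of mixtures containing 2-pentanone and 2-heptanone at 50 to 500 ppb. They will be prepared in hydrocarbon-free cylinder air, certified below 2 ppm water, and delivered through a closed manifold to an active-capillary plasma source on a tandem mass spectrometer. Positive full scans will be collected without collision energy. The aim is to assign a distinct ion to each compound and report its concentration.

Quantitation will use humidified gas. Otherwise, protonation by m/z 29, probably N₂H⁺, can release about 320–350 kJ/mol, giving collision-like fragment spectra instead of MH⁺ or NO⁺ adducts. Both ketones would then contribute to m/z 45. We will pass three quarters of the inlet flow through pure water, adding analytes downstream, and equilibrate for at least eight minutes. Blanks scanned from m/z 10 must show water clusters at 37 and 55 displacing 29. Because supporting evidence is limited, standards will verify MH⁺ at 87 and 115 before calibration at constant humidity.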